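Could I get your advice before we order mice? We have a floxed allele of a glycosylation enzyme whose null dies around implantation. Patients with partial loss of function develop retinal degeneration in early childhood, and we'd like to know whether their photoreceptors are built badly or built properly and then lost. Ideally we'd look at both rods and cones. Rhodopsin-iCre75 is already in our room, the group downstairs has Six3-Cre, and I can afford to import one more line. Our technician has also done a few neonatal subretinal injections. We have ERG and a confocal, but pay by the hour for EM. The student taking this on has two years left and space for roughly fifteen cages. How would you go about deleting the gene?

I would import the 219-kb BAC-Crx-Cre, confirming the construct with the supplier. It acts in both rod and cone precursors, well before outer segments form, so you can ask whether they are built properly. Avoid the 12-kb promoter Crx-Cre, which also deletes in the retinal pigment epithelium (RPE) and parts of the brain. Those tissues probably need your enzyme too, so you could get sick pups and disordered retinal layers that mimic a photoreceptor defect. Expect some recombination in bipolars even with the BAC line, and check with a reporter such as Ai14 that photoreceptors are labelled and the RPE is not.

Your existing options have narrower uses:

- Six3-Cre is the fallback, and my first choice if importing would take more than about three months. It deletes early, but throughout the neural retina and patchily in the periphery, so defects may not originate in photoreceptors. Start one cross as insurance.
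- Rhodopsin-iCre75 starts around P7 in rods only, so leftover enzyme could carry them through construction. It is a good follow-up for testing maintenance.
- Electroporating Cre at P0 to P1 gives patches of mutant rods within weeks of having flox/flox pups, but largely misses cones and is poorly suited to ERG.

Cross Cre to the flox line, then Cre-positive flox/+ offspring to flox/flox. A quarter of the pups will be knockouts, with Cre-negative and Cre-positive heterozygous littermates for comparison. Allow six cages for breeding and nine for cohorts, and expect first data in eight or nine months, including import. Exclude rd1 and rd8, and genotype for germline deletion, especially with Six3-Cre.

Collect about five mice per genotype at P9, P14, P21 and two months, with dark- and light-adapted ERGs from P15, as cell loss can be rapid. Stain for rhodopsin, cone opsins and cone arrestin, and measure outer segment length and nuclear rows. Outer segments that are abnormal before cells die suggest faulty construction, while a normal P21 retina that then declines suggests failed maintenance. Fix the fellow eyes for EM, but pay to image only the age just before cell loss.

Confirm that the affected glycan is depleted by about P7, using a suitable lectin or glycoprotein band shift, or normal development could just reflect lingering enzyme. Bear in mind that a null may also be harsher than your patients' alleles.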